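When DSP sends your bait into the pellet

Crosslinking immunoprecipitation protocols commonly use 0.5–1 mM DSP and assume that the bait stays in the cleared lysate. That assumption is unsafe. In a cultured human cell line, these doses send most of an N-terminal FMRP fragment into the pellet, where it is unavailable for immunoprecipitation. At 1–10 µM, the fragment is enriched in the soluble fraction. Endogenous FMRP shifts similarly.

For this fragment, lower DSP to about 10 µM, which largely preserves solubility and supports pull-downs that recover known partners. A workable way to choose a dose is to titrate over 0.5–100 µM. Wash the cells, crosslink in PBS for 30 minutes at room temperature, and quench with 20 mM Tris, pH 7.5, for 15 minutes. Lyse in ice-cold 25 mM Tris-HCl, pH 7.4, 150 mM NaCl, 1 mM EDTA, 1% NP-40 and 5% glycerol with protease inhibitors. Spin, then blot both supernatant and pellet for the bait.

DSP crosses membranes and links amines, and FMRP self-associates and binds RNA and ribosomes. One possible explanation is that high doses tie such baits into networks large enough to pellet. Another is that they make cells generally hard to extract in mild detergent. Lowering the dose recovers the bait either way. How much crosslinking remains at 10 µM is unknown, however, so it might capture no more partners than omitting DSP.

For a different system, blot supernatant and pellet after no DSP, 10 µM and your usual dose: keep the usual dose if the bait stays soluble, titrate down if DSP pellets it, and change the lysis if it pellets without DSP. Then compare partner recovery at the chosen dose with a no-DSP pull-down, keeping the dose if recovery improves and otherwise trying an intermediate dose or omitting DSP.

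The solubility shift is established for tat-tagged FMRP residues 1–297 and endogenous FMRP in wild-type tsA-201 cells. The 10 µM dose also supports pull-downs of the fragment in FMR1 knockout cells and Fragile X iPSC-derived neurons. Standard doses in neurons, other baits, shorter crosslinking, and harsher or nuclease-assisted lysis are untested, so treat loss to the pellet as a possibility there.

By default, start this FMRP fragment at 10 µM DSP, and for other baits, blot the pellet alongside the supernatant before committing to a dose.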